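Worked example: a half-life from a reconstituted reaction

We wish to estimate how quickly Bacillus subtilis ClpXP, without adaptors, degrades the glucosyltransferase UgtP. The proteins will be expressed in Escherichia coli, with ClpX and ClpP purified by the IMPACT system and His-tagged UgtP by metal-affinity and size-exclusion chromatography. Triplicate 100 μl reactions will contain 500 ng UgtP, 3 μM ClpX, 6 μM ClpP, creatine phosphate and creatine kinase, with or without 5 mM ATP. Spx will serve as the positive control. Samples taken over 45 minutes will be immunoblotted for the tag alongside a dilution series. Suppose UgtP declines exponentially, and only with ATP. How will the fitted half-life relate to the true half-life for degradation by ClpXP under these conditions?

I have only about 0.1 μM UgtP, so I first wonder about loss to tube walls. However, the Clp proteins and creatine kinase provide ample carrier, and adsorption should also occur without ATP. ATP also binds magnesium and yields inhibitory ADP, but with ordinary magnesium excess and regeneration, activity should hold. Substantial fading would bend the exponential.

Next I consider the tag, since its removal would look like destruction. ClpXP is processive, so tag loss should usually mean complete degradation. A contaminating peptidase would also clip without ATP, and traces of ATP-dependent E. coli proteases are unlikely to rival micromolar ClpXP after these purifications.

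Finally, ClpX and creatine kinase migrate near UgtP and could dampen its blot signal. IMPACT leaves the Clp proteins untagged, though, and roughly constant interference changes the amplitude rather than the decay constant. The dilution series, ideally made in reaction mixture, handles nonlinearity.

I therefore expect the fitted half-life, ln 2 divided by the decay constant, to match the true value within blotting error. It describes this tagged UgtP at these enzyme concentrations without adaptors, and need not equal the half-life in cells.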